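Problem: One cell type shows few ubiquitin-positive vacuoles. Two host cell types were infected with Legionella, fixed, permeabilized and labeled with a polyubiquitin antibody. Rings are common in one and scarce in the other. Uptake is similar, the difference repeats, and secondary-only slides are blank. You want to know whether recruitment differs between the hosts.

First, check that wild-type and translocation-defective dotA vacuoles are distinguishable in intact cells of each type. If so, score intact cells. This usually works in mouse bone marrow-derived macrophages and U937 cells, with roughly 55–80% of wild-type vacuoles positive.

Otherwise, inspect the cytosol at identical, unsaturated settings. The antibody also binds cytosolic polyubiquitin, which can conceal rings in every repeat while leaving secondary-only slides blank. If that staining obscures the positive control, report recruitment as not reliably assessable and process both hosts as follows.

1. Break cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide.
2. Pellet nuclei and unbroken cells at low speed.
3. Spin the supernatant onto coated coverslips, fix and stain.
4. Score at least 100 membrane-marked vacuoles per replicate against a dotA threshold.
5. Confirm that the low-background host scores as before and dotA stays negative.

A gap that closes suggests masking. If it persists, investigate biological differences and loss of fragile vacuoles. Reports conflict for U937, Kc167 masking is unconfirmed, and these handling steps are unvalidated general practice, so verify them with your own controls.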